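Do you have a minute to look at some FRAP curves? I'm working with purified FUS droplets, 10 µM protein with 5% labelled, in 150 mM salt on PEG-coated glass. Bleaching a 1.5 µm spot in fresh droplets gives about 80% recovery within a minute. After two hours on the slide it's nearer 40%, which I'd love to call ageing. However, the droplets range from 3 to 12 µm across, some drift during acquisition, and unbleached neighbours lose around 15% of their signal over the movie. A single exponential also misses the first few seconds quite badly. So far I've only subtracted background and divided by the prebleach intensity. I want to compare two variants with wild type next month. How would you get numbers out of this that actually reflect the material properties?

Correct the movies first, since fading and drift both distort recovery. Register them in Fiji, subtract background, divide by an unbleached neighbour, then scale prebleach to one and the first postbleach frame to zero.

Use similarly sized droplets, ideally 8 µm or larger, and bleach centrally. Record at 5 to 10 frames per second initially, then slowly until the plateau, so slow recovery isn't mistaken for immobility. Fit a diffusion model using the measured bleach profile, and report half-time, mobile fraction and apparent diffusion coefficient.

Compare variants with wild type at matched ages in sealed chambers, using about ten droplets from each of three independent preparations. Ageing is plausible, but FRAP measures mobility, so support it with fusion timing, or bead tracking for viscosity.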